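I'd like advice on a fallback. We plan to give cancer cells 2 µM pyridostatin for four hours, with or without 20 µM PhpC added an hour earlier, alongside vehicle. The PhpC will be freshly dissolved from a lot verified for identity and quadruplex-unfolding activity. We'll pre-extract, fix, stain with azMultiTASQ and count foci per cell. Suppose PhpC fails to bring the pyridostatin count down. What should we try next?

Most people would blame a bad stock, but fresh, verified material makes that unlikely. Look instead at how you define success, as a lower final value when a blocker is present. That definition relies on the blocker leaving the background where it was. When it lifts the background, a small response from a high start can finish level with a large response from a low one. Your PhpC could thus be suppressing much of pyridostatin's effect while you write it off as useless.

In this staining protocol, PhpC on its own can increase foci by about half in nuclei and about 4.5-fold in cytoplasm. The rise is unexplained and the evidence comes from one laboratory, but it is reason enough to add a five-hour PhpC-only condition before touching the dose.

Score nucleus and cytoplasm separately, with fixed thresholds and nucleoli excluded. Check that pyridostatin clearly raises counts over vehicle, then ask whether it raises them less over PhpC alone, both as a ratio and as a difference. Make sure crowded spots aren't capping the count. If the answer stays unclear, repeat all four conditions with the damage marker γH2AX, whose baseline PhpC appears to leave alone, allowing for about 10 µM pyridostatin.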